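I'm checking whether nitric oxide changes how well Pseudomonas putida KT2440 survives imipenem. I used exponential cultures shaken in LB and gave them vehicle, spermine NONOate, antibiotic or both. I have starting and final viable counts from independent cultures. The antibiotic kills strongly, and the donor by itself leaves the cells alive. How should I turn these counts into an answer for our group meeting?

Your organism, KT2440, is an obligate aerobe that relies on respiration. Rich broth can conceal protection in flexible bacteria such as E. coli, which apparently keep their proton motive force under nitric oxide by fermenting or switching electron acceptors. Your strain lacks those fallbacks, so analyze the LB counts as usual.

Divide final by starting counts to get each arm's survival, S. For each culture, calculate log10(S with both / S with antibiotic alone), then present the mean and confidence interval. Values reliably above zero show protection at that dose in LB.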